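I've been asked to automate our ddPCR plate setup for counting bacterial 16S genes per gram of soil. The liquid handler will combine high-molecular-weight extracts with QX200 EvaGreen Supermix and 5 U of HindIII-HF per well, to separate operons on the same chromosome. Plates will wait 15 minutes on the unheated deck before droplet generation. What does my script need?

That pause won't do its job. HindIII-HF barely cuts in this supermix at room temperature, perhaps hindered by some ingredient, and operons that stay linked will count once. ScaI-HF cuts under these conditions, so I'll check that its sites spare our amplicon across the relevant taxa.

I'll have the robot incubate about 140 ng of intact DNA with 5.5 U of ScaI-HF in 22 µL of 1× mix for 15 minutes on deck. My gel will include uncut DNA and a digest in the enzyme's own buffer. If the sites suit and both digests smear, ScaI-HF goes into the script.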